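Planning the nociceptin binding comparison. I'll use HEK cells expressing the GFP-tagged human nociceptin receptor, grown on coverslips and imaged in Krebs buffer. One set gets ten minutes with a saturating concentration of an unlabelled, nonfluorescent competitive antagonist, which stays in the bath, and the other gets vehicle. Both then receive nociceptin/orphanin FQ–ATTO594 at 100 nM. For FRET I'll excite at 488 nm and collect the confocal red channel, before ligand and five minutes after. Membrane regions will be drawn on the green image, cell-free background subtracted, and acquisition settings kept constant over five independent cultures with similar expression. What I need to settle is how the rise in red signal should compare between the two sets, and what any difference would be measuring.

Light at 488 nm excites GFP, which can pass energy to ATTO594 if the two lie within several nanometres. The red channel also collects the tail of GFP emission and some fluorescence from ATTO594 excited directly, although weakly, at 488 nm. Subtracting the pre-ligand image removes the GFP contribution to a good approximation, and subtracting cell-free background removes most of the signal from ligand in the bath. What remains comes mainly from ligand collected at the membrane.

In the vehicle set, 100 nM is well above the roughly nanomolar or lower dissociation constant expected for this peptide, so most surface receptors should be occupied by five minutes and membrane red signal should rise. In the antagonist set, the sites are already occupied and the competitor stays in the bath, so the rise should be much smaller, mostly reflecting nonspecific sticking. The antagonist adds no fluorescence of its own, and similar expression and fixed settings make the sets comparable.

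Could direct excitation of the dye mislead me? It could supply a sizeable share of the rise, particularly if GFP is on the cytoplasmic tail, across the membrane from the ligand, where transfer would be inefficient. However, both directly excited and FRET-excited fluorescence increase with the amount of bound ligand, and the antagonist removes the receptor-bound part of both. The mixture therefore leaves the binding comparison intact. It only means that I cannot call the difference pure FRET, which would take a separate measurement such as GFP recovery after acceptor bleaching.

I will calculate the after-minus-before change for each membrane region, average within each culture, and compare the sets across the five cultures. The vehicle rise should be clearly larger, and vehicle minus antagonist will be a relative measure of specific binding of labelled nociceptin to its receptor.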